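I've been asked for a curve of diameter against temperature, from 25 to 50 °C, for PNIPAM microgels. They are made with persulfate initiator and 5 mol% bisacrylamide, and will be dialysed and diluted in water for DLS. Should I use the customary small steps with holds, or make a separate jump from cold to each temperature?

Stepping takes for granted that the route to a temperature leaves no mark on the sample. That can fail when material regroups during a transition and gets trapped. Uncrosslinked PNIPAM particles end up larger after slow heating, possibly because fewer globules form, so a staircase understates how much they can shrink.

But that requires chains that can leave one particle and gather into others. Bisacrylamide is a crosslinker, so each of mine is a single covalent network. It expels water and settles to an equilibrium size, and separate jumps would only add work.

I'll go up in 1 °C steps, let the readings settle at each, and plot the whole curve from that run.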